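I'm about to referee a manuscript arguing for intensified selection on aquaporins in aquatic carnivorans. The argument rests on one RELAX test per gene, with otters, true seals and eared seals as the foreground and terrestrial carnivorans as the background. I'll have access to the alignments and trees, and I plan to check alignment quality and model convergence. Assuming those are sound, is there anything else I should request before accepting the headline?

Yes, ask for results by lineage. Their model forces three groups to share one selection intensity, K. A significant K above 1 can come from one group while another is significantly relaxed, with K below 1. Even the two seal families can go opposite ways at a gene. Whether they do so at aquaporins is something the authors can check without new data.

Request that they rerun each gene with otters, true seals and eared seals as separate test sets. Every run must use the same terrestrial reference branches, with the other aquatic groups excluded from that reference. They should correct across genes and lineages and tabulate each K beside the original estimate. Ask also for any inactivating mutations to be plotted on the tree. Pseudogenes in a supposedly intensified group would sharpen the concern, but the reruns are needed even if every copy is intact.

Tell the editor that the headline can stand for genes whose lineages agree in direction, and must give way to lineage-specific conclusions wherever significant shifts conflict. Recommend revision, with these runs as a condition of acceptance.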